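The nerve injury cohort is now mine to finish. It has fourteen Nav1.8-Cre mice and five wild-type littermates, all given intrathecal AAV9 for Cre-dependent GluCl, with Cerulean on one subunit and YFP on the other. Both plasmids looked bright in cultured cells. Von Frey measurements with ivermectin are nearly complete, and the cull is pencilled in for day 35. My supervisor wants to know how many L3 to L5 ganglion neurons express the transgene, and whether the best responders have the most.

My first thought was the anti-GFP in our freezer. But brightness in a dish does not promise enough protein in a ganglion. After intrathecal delivery, tagged GluCl can be so faint that even stained cells barely differ from their neighbours. I would probably miss positives and weaken the very correlation we want. I will make the tag's mRNA my readout, using RNAscope, which works however little protein accumulates.

1. This week I will buy the kit, the eGFP probe and both control probes. I must check whether our tags were recoded, since that could spoil the match.
2. At the cull I will collect ganglia and spinal cord, fix them and cut cryosections with RNase-free technique.
3. Slides get hydrogen peroxide, protease and two hours of hybridisation at 40°C. Matched slides get the negative probe for background or the positive probe for RNA integrity.
4. I will amplify, develop with Fast Red and costain for NeuN.
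5. With microscope settings locked, I will outline neurons and record their intensities. A positive must exceed the negative-probe mean by more than two standard deviations.
6. Each mouse's value is positives divided by neurons scored, with a target of at least 300.

Those five wild-types are valuable because they received virus. Putting them through the same steps measures Cre-independent leak, which spare uninjected tissue could never do. In the Cre mice I expect mostly small and medium positives, and I will probe the cord to look for spread.

In the report I will write "neurons containing mRNA for either subunit". One probe sees both tags, so I cannot claim that a cell has both subunits or a functioning channel.

I should be fair to the antibody, as the concern comes from qualitative observation without paired counts. I can try it on adjacent sections and trust it only if distinct positives appear and the counts agree.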